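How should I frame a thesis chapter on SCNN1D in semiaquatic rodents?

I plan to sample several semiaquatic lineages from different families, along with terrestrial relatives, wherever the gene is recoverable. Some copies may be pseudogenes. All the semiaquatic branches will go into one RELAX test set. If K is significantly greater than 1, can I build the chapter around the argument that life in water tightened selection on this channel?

That result alone wouldn't support the argument. RELAX estimates one intensity for the whole test set, and lineages moving in opposite directions cannot both be described by it. This happens with your very gene: SCNN1D looks intensified across pinnipeds, yet it is relaxed in true seals and intensified in eared seals. Your rodents could also differ among themselves, possibly in how they handle salt.

Write down your subclades first, using families or the deepest well-supported splits. Keep the alignment and choose one set of terrestrial reference branches. Run each subclade as the test set in turn, making sure the other semiaquatic lineages don't fall into the reference. Apply a multiple-testing correction such as Holm's, and tabulate each K next to the combined one.

Add a tree showing inactivating mutations, since relaxation and gene loss don't always coincide. Do the separate runs even if every copy is intact.

If the lineages agree in direction, organise the chapter around the combined result. If some are significantly relaxed and others significantly intensified, drop the general claim and make that contrast your chapter.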